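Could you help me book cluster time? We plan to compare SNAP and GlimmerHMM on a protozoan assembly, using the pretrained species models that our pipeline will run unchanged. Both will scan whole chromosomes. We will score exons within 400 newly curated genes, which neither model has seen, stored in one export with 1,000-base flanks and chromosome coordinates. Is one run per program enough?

Overlap between training and test genes would be most people's concern, but yours are new to both models.

The common export does resemble a setting that could suit one competitor better than another, much as a single buffer makes some leaf-softening enzymes look feeble because they prefer a different acidity. When you train gene finders yourself, flank length can matter as much as gene number and needs tuning for each. Long flanks can cost SNAP ten exon points while sparing GlimmerHMM.

That requires the flanks to enter training, however. Your models are already fixed, and they read whole chromosomes. The export is only an answer key, so its flanks cannot change any prediction.

Book one run per program and keep the export as it is. Score between each curated gene's start and stop codons, require both exon boundaries to match, and report sensitivity and specificity.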